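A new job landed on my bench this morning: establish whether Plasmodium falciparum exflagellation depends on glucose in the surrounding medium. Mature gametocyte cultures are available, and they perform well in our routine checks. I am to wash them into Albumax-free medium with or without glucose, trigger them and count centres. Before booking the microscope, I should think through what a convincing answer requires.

I need a dependable positive arm and a negative arm with almost no sugar, and serum decides both. The usual 10% supplies around 500 µM glucose, above saturation at roughly 300 µM. Dropping serum altogether makes even glucose-fed cells inconsistent, apparently because they need some unidentified ingredient in it.

So I will keep 0.1% human serum throughout. Taking serum glucose as 5 mM, that leaves 5 µM, a twentieth of the half-maximal concentration. It should allow a full response with added glucose and none without.

I will make one batch, split it and add 2 g/L glucose to half. Each sample gets three brief, equally timed washes at 37°C in its own medium, serum included. I will activate with 100 µM xanthurenic acid at room temperature, count centres at 20 minutes and normalise to the same culture in glucose and 10% serum.

The 0.1% figure comes from a single strain. I should first try our serum from 10% down to zero, with and without glucose, on at least three cultures. One good serum-free day would prove little.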